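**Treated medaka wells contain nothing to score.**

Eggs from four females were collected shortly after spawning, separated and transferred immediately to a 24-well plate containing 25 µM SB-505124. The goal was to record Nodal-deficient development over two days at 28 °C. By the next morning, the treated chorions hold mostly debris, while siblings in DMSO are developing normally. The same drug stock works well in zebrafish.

**Likely cause.** The drug went in too soon. Freshly spawned eggs have not reached the blastula stage, and medaka exposed that early disintegrate even though zebrafish do not. The mechanism is unknown. Repeating the same schedule with more dilute drug leaves the suspected cause in place.

**Remedy.** Grow the next clutch without inhibitor for roughly 6–8 hours at 28 °C, keeping the chorions intact. Inspect each egg and select only stage 10–11 blastulae. Before they gastrulate, move them into 7.5 µM SB-505124, made with 7.5 µL of 10 mM stock in a final 10 mL. Keep them in it while imaging until about 45 hours after fertilization.

**Confirmation.** The embryos should hold together but lack somites, have badly disrupted central nervous systems and often be cyclopic. These features are difficult to see until late segmentation. If they are faint, change the dose while still starting with blastulae.

**If losses continue.** How disintegration depends on dose is poorly documented. Split siblings across several stages and concentrations, and tally breakdown and malformations separately.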